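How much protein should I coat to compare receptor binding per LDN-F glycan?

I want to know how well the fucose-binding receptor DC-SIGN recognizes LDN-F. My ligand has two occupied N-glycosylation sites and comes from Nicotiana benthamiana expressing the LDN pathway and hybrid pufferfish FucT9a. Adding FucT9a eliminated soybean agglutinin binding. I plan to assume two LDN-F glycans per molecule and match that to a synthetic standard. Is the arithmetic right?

You probably have fewer than two. An antenna without GalNAc is just as invisible to that lectin as LDN-F, and this enzyme can produce a large share of fucosylated terminal GlcNAc. That side product might also contribute to your receptor signal.

First compare anti-LDN-F staining with a control lacking FucT9a. Then collect negative-mode spectra of PNGase A-released, anthranilic acid-labeled glycans before and after a combined β-N-acetylglucosaminidase and β-N-acetylhexosaminidase digest. The control should lose its antennae completely, and the spectra should agree with the blot. With core xylose and fucose, m/z 1860 is single LDN-F, while 1657 is the side product, one GalNAc lighter.

Divide the summed LDN-F intensity by all glycan intensity after digestion, then multiply by two for an approximate coating factor. State the side product's share beside your binding data.

To attribute binding to LDN-F, I would remake the ligand with Schistosoma mansoni FucTD or FucTE, which give mostly LDN-F without detectable fucosylated GlcNAc. Check that batch too, because the evidence covers just one protein in one plant.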